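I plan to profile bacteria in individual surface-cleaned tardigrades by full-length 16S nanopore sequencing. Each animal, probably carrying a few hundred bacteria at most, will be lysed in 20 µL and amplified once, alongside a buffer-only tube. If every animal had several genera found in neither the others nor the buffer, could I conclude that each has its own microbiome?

You would be reading differences between nearly empty tubes as differences between their occupants. Very dilute background creates such differences unaided, because molecules at around one per reaction or fewer scatter randomly. That happens before sequencing, so I'd expect it with nanopore too. Your private genera could be reagent DNA that happened to miss the buffer tube, making the animals look more distinct than they are.

Test this with five separate PCRs of one blank, and see whether they look individual too. If they share a dominant contaminant, locate the highest of their five main contaminants in each animal. Accept genera above it, reject those below about 20% of it, and call the remainder likely only when no blank contains them. Calibrate that percentage on your platform.

Otherwise, divide each lysate among replicate PCRs, and credit an animal only with genera that repeat and aren't attributable to the controls.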